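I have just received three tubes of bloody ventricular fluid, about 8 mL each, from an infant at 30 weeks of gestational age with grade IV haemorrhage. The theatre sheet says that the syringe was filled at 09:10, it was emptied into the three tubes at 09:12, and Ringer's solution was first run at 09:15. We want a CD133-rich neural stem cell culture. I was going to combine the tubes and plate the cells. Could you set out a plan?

The usual approach is to pool everything from a donor, and its flaw appears when some of that material is lavage. Fluid collected after irrigation begins gives cultures with a much smaller CD133-positive share, so including it probably lowers purity. Your three tubes, however, came from one syringe filled before any Ringer's solution ran. They are all the same undiluted cerebrospinal fluid, so combine them as you intended.

1. Pool the tubes promptly under sterile conditions, since acceptable holding conditions have not been established.
2. Centrifuge the fluid at 370 × g for 10 minutes. You do not need to remove the red cells.
3. Take up the pellet in DMEM/F12 containing N2, B27, nonessential amino acids and antibiotics, with 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF2 and 10 ng/mL LIF.
4. Seed onto Matrigel or poly-L-ornithine/laminin. The best starting density is unknown, so try a few in parallel wells.
5. Replace the medium after 24 to 48 hours. Look for small aggregates among the many erythrocytes.
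6. Reseed at 12,000 cells/cm² at each passage, allowing about four days per doubling.
7. Run flow cytometry at passage 3. Something near 60% of cells should carry CD133, and CD45 should be absent. Some CD34 staining can occur without indicating blood contamination.
8. Confirm that most cells express SOX2, nestin and NKX2.1, with little PAX6.
9. If you need greater purity, sort magnetically for CD133 once the culture has expanded. Further passaging alone is unlikely to raise the proportion.

Your donor fits the group for whom this procedure was developed. Experience with it is still limited and infants differ considerably, so use your own passage 3 measurement when planning later experiments.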